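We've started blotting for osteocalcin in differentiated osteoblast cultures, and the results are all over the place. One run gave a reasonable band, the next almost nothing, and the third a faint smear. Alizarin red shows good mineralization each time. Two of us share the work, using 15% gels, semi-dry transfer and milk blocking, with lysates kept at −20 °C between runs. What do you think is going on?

My best bet is inconsistent transfer and retention. Mature osteocalcin is only about 6 kDa, so small differences between your two techniques can decide whether it stays on the membrane. I'd tackle the causes in this order:

1. It is passing through or washing off. Use 0.2 µm PVDF with 20% methanol and no SDS in the transfer buffer, starting at 15 V for 15 minutes. Dry the membrane, then rewet before blocking.

2. The lysates are degrading, which fits the slide from band to smear. Add protease inhibitors and keep single-use aliquots at −80 °C.

3. The gel resolves it poorly. A 16.5% Tris-tricine gel gives much tighter bands at this size.

4. Extraction varies. Osteocalcin is secreted and binds mineral, so good alizarin staining doesn't guarantee much in the lysate. Harvest on a fixed day and extract the matrix with 0.5 M EDTA, desalting before loading.

To separate these, each of you should blot the same fresh and stored lysates with a second membrane behind the first. Signal on the backing membrane means over-transfer, loss only in stored lysate means degradation, and a difference between you means handling. Milk is a less likely culprit.

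If you mainly need a differentiation readout, an osteocalcin ELISA on conditioned medium is easier to quantify, with BGLAP qPCR as support.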